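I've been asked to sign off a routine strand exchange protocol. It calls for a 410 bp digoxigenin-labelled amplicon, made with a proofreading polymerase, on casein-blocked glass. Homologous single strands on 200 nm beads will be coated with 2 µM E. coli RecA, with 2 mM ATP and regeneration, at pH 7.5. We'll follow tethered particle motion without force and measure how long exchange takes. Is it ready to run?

The filament recipe looks fine. Tracing what an arriving molecule actually meets, though, I find a short partner with every base already taken. Where one strand must displace another with no free stretch to grip first, most meetings may lead nowhere. Difficulty of entry is probably the reason, perhaps along with torsional strain.

A proofreading polymerase leaves blunt ends, so our amplicon is such a partner. It would react in bulk, which makes the protocol look safe, but in this assay at pH 7.5 it will hardly ever exchange. We would have no durations to measure, or would end up timing stray attachments.

Do we need blunt ends? If we were studying initiation within intact duplex, I'd move to pH 6.5 and accept about 5% stable tethers. We only want to time the exchange, so I'll change the DNA.

I'll keep the 410-nucleotide anchored strand and make a 334-nucleotide outgoing strand with nested primers. That leaves 38 nucleotides at each end free to pair with the invader, within the working range of 35–40. I'll isolate the strands by lambda exonuclease digestion, anneal them and gel-purify the hybrid. I'll sign off once a pilot shows around 10–20% of encounters surviving the wash, with only about 1% when RecA is left out.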